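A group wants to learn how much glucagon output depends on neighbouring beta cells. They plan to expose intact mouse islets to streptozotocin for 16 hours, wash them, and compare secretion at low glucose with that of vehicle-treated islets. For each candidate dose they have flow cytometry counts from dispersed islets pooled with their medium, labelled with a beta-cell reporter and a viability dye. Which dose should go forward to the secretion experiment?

Glucagon output equals living alpha cells times output per cell, so alpha-cell death can masquerade as altered regulation. GLUT2 uptake offers no guarantee: expect selectivity around 1 mM but almost complete killing at 1.5 mM. Cytokines also kill non-beta cells.

If a type starts as fraction f and proportion s survives, its living share of all cells, dead included, becomes f × s, assuming similar recovery. Vehicle supplies f, so s = treated share/vehicle share. Since these doses are provisional, advance whichever gives reduced beta s and non-beta s near one in your counts.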